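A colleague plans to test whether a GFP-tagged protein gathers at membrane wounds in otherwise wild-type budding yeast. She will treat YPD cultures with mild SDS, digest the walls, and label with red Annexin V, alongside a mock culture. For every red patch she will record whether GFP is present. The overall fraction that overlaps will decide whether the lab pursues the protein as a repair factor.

The red patches in these images will come from two sources. Digested yeast show Annexin V at bud scars without added stress, and SDS adds patches elsewhere. Pooling them could mislead her in either direction. A protein that simply resides at old division sites would appear to seek out wounds, while one that visits only SDS wounds would have its overlap diluted.

She should stain with Calcofluor white after Annexin V and classify the patches with the GFP channel hidden. Patches on chitin rings are at scars and leave the analysis. All others stay, including those on chitin spots, because that is where SDS-induced signal lies.

In her tagged strain, she should confirm that mock patches fall mainly on rings and that SDS raises the percentage of cells with signal elsewhere. Widespread mock staining would suggest digestion damage or dead cells.

The overlap is then the number of off-ring patches with GFP divided by the number of all off-ring patches. I recommend adding the chitin stain and basing the decision about the protein on that fraction.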